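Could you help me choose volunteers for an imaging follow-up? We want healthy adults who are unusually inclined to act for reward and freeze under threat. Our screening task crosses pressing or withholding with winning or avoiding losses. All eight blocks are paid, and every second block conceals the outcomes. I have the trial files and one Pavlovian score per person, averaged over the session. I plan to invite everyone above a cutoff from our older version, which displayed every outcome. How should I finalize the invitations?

Rescore everyone using only the feedback blocks before applying that cutoff. Concealing outcomes can raise measured bias by something like 40%, because pressing drops mostly for loss cues. With half your blocks concealed, session scores could run about a fifth high, and you would invite people who would not have qualified on the older version. Good overall accuracy offers no reassurance, since it can improve at the same time.

1. Calculate (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win) from each person's accuracies, separately by block type.
2. Inspect all four conditions, and compare concealed blocks with their neighbors to allow for practice. The expected increase rests on limited evidence, so estimate it yourself and avoid a fixed correction.
3. Select on the feedback score and see whose eligibility changes. Retest borderline candidates on the older version, since fewer trials give noisier scores and the versions may still differ.

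Do not treat a high score in concealed blocks as proof of a strong Pavlovian trait. It could reflect a reduced sense of control or more cautious pressing.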